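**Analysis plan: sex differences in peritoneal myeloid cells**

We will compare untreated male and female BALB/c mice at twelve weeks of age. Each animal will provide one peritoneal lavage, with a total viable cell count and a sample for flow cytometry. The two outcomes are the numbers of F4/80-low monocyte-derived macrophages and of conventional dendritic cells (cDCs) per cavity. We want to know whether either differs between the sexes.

**Assignment rule.** F4/80-low MHCII+ cells carrying both CD115 and CD11c will be divided by intracellular RELMα. This subset contains macrophages and apparent cDCs, so assigning it by CD115 could make a sex difference in cDCs look like one in macrophages. CD64 does not separate them, and CD206 does so only partly.

**Procedure.**

1. Cells will be kept cold to preserve CD115 and stained for viability, CD45, lineage (CD3, CD19, Ly6G, Siglec-F), Ly6C, CD11b, F4/80, MHCII, CD11c and CD115.
2. After fixation and permeabilization, we will stain for RELMα. An identically processed fluorescence-minus-one control will define positivity.
3. From live CD45+ lineage-negative singlets, we will remove F4/80-high macrophages and Ly6C+ MHCII− monocytes, then plot CD115 against CD11c for F4/80-low MHCII+ cells.
4. We will record CD115+ CD11c− cells as M regardless of RELMα, CD115− CD11c+ cells as C including any lacking CD11b, and double-positive cells as D.
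5. The RELMα+ fraction of D, p, will be measured in each animal. Macrophages will equal M + pD, and cDCs will equal C + (1 − p)D.
6. Each total will be divided by live singlet events and multiplied by the viable lavage count before the sexes are compared.

**Quality control.** Monocytes and CD115− cDCs should be essentially RELMα-negative, and CD115+ CD11c− cells will serve as the positive control. Ly6C+ cells in the RELMα− double-positive gate will be treated as probably monocyte-derived. Double-negative events will be reported separately. If RELMα separation is poor, we will give bounds by allocating all of D to each lineage in turn.

**Limitations.** Support for this rule is limited to small steady-state experiments, and it does not guarantee pure populations. Because type 2 cytokines induce RELMα and their levels may vary with strain or sex, we will check CCR2 or Flt3L dependence before attributing a shift in p to lineage.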